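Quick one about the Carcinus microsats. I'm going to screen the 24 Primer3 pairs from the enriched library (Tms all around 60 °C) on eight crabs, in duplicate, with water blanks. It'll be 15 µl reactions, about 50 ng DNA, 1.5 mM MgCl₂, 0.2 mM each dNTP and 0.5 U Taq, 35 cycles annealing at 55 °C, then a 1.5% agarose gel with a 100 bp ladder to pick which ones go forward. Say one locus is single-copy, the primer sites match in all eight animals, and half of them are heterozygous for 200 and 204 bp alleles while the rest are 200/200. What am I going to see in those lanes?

If I follow a template molecule through the tube, it melts, meets a perfectly matched primer about five degrees below its Tm, and is copied within seconds. Both alleles get the same treatment, and four extra bases give neither a meaningful disadvantage. With 50 ng of crab DNA supplying roughly tens of thousands of copies, neither should drop out by chance, and 35 cycles should give plenty of product.

While being copied, the repeat can slip, producing stutter products a repeat unit or two shorter. Those would have to differ by tens of bases to form separate bands here, so they will stay within the main one.

In the late cycles, and as the tube cools, a strand from a heterozygote may pair with the other allele's complement. It then reaches the gel as a heteroduplex with a four-base bulge, and I wonder whether that could give the heterozygotes away. Such a kink can slow a fragment markedly in polyacrylamide, but the pores of 1.5% agarose are much larger, so I would expect slight broadening at most.

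Once in the gel, the 200 and 204 bp duplexes experience almost identical drag. If the 200 and 300 bp ladder bands end up roughly 5 to 10 mm apart, the alleles will be only about 0.2 to 0.5 mm apart, inside a band a millimetre or more thick.

So I expect a single band at about 200 bp in all eight crabs and both duplicates, with heterozygotes effectively indistinguishable from homozygotes. The water blanks should be empty apart from possible faint primer-dimer below 100 bp. That is a pass for this screen, so take the locus forward and use capillary sizing with a labelled primer to see the polymorphism.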